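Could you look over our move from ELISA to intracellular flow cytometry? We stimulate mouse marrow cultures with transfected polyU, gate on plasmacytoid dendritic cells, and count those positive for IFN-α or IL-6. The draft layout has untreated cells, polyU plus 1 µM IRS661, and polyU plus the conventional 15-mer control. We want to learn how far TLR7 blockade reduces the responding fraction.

Your control may create responding cells. Although evidence is sparse, that 15-mer can trigger both cytokines unaided and increase polyU-driven IL-6 while sparing polyU-driven IFN-α. Changing instruments leaves that biology intact, so blockade could look inflated.

Use scrambled IRS661 at 1 µM, preserving length, composition and backbone. Stain for both cytokines after vehicle, scramble or antagonist treatment, each with medium, transfection reagent or complexed polyU. Require background staining from the scramble without polyU, and frequencies and intensities matching vehicle with it. Replace a stimulating scramble, and titrate down a suppressive one.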